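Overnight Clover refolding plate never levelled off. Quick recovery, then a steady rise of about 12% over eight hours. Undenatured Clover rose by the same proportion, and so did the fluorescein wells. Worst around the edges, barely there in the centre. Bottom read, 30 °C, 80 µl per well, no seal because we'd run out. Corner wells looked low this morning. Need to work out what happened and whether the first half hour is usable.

This is almost certainly evaporation from the unsealed plate. Fluorescein doesn't fold, so its matching rise rules out slow Clover refolding as the cause, and the edge pattern and low corner wells both fit. As wells lose water, the fluorophore becomes concentrated in the region the bottom optics see best.

The first half hour is probably usable. A steady 12% over eight hours is only about 0.75% in 30 minutes, though it will be more at the edges. Check these before keeping it:

- Plot the native Clover and fluorescein wells over that period. If they are flat within 1 to 2%, drift hardly matters. An early dip or bend suggests the plate was still warming to 30 °C, which would also affect the rates.
- Overlay normalised edge and centre refolding curves. If they agree, keep both, and otherwise use the centre.
- Divide each blank-subtracted trace by native Clover from a similar plate position and refit. If the rate barely changes, the result is sound.

Don't use the raw overnight value as your plateau, as it will inflate both yield and half-time. Let the plateau float in the fit, and use the corrected long trace to see whether a real slow phase remains. If the early controls wander or correction changes the rate substantially, repeat the plate.

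For the next run, use an optical seal, or foil, since you're reading from below. If there are still no seals, use a lid with its edge wrapped in Parafilm, or a mineral oil overlay tested on native Clover first. In a 96-well plate, increase the volume to 150 to 200 µl, fill the outer wells with water and scatter controls among the samples. Prewarm the plate and buffer so the first few minutes really are at 30 °C.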